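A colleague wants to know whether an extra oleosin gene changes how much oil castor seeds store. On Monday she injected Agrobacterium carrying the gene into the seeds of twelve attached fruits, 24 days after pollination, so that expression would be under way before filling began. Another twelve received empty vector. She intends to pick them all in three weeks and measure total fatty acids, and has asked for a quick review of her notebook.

She should start another batch, because castor seeds injected at 20–30 days nearly all abort within three weeks. Healthy-looking fruits this week would be no guarantee. The repeat should be injected about 40 days after pollination, when seeds tolerate the needle better and oil synthesis is fastest. Waiting longer leaves little synthesis to influence. She should use a dilute suspension, at optical density 0.2, and pierce each seed a second time to release pressure. Half or slightly more will still abort, so twelve survivors call for about thirty fruits per group.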